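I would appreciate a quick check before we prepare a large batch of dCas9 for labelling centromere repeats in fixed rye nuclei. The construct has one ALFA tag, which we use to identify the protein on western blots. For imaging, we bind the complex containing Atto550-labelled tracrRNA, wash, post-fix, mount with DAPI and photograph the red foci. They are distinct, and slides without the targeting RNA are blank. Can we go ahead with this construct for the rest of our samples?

Yes, go ahead. Tag number matters when the image comes from anti-ALFA minibody and a secondary antibody. In that case, six tags per terminus gives about twice the brightness of three per terminus. Your slides receive no antibodies, and all their red signal comes from the dye on the tracrRNA, so additional tags would add no light. Purify the protein you have, confirm that the new batch gives the same distinct foci, and image your samples with consistent settings, keeping your negative control in each run.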